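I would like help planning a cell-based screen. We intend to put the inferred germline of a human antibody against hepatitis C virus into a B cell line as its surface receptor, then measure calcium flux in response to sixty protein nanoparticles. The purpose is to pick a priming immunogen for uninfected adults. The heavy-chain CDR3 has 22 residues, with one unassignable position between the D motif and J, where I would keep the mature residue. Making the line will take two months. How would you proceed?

Settle that position before making the line, because every flux reading will depend on the receptor you install. The mature residue comes from one person's lineage, and switching to the D-encoded residue may be no more representative. In 30-residue human loops resembling that of the HIV antibody PG9, a third amino acid is commonest at one junction position. Your antibody is different, so find out what applies to it.

1. Gather deep heavy-chain datasets from several unexposed adults. Precursors with long loops can occur at less than one in a million sequences.
2. Return the plainly templated D and J positions to germline.
3. Write an amino acid query covering the D motif through the last CDR3 residue. Keep the spacing, tie it to the loop's end, and leave your unassignable position open. At mutated D positions, accept both germline and mature forms.
4. Run it on 22-residue loops, allowing any V-D junction. If little comes back, see whether neighboring lengths prefer similar residues, and then try adding them.
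5. Collapse each donor's matches into clonotypes. Divide the number carrying each residue by the total.
6. Pick the most frequent residue, checking that it appears in multiple donors and clonotypes and stays ahead when any donor is omitted. Describe a narrow or thinly supported lead as uncertain.
7. Make the line with that residue and screen the nanoparticles. If you run a pilot with a losing residue in the meantime, compare binding of two antibodies differing only there, and redo the pilot if they disagree.
8. Test the hits against natural precursors with a range of junctions. Good recognition of one inferred receptor can coexist with undetectable binding to these.

Expect a practical screening line, bearing in mind that this choice is not shown to deliver superior immunogens. Commit your two months to the commonest residue, and let the natural precursors decide which particles advance.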